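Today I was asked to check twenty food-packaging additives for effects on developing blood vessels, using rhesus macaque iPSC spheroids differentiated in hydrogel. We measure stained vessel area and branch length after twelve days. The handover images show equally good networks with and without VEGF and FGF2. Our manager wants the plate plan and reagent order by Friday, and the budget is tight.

The natural first move is to cross the growth factors off the order, since the controls manage without them. But matching controls tell me only that the cultures reach a similar endpoint. In this kind of culture, added factors encourage sprouts to grow outward, whereas networks otherwise assemble within the spheroids. An additive that merely thins vessels in plain medium might eliminate them in supplemented medium, and the stronger effect could also fall the other way.

So I am ordering both factors. Once induction ends, every additive goes into plain medium and into medium containing 50 ng/mL VEGF and 20 ng/mL FGF2, side by side on one plate. I will divide each measurement by its own medium's vehicle mean, set cutoffs from that medium's control scatter, and flag anything that crosses either cutoff. Apparent differences between media need an interaction test over separate differentiations.

Support for this design is narrow, and I cannot assume it transfers to macaque cells. My pilot will look for extra early sprouting with supplements and try 20 µM DAPT as a medium-dependent control.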